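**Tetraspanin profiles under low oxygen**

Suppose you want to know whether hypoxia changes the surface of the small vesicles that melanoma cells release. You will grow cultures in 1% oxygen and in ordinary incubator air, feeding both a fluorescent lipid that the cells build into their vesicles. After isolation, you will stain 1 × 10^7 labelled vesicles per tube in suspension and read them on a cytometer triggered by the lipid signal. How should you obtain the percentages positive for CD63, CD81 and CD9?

Settle the staining volume first. With some melanoma vesicles and at least one anti-CD63 antibody at 10 µg/mL, this input gives roughly a quarter as high a CD63-positive percentage in 25 µL as in 100 µL. CD81 and CD9 are spared, so the profile itself is distorted. Titrating in the small volume does not expose the loss, because 20 µg/mL brings no significant improvement and the curve looks saturated.

For each culture, stain 1 × 10^7 labelled vesicles in 100 µL containing 1,000 ng of anti-CD63 for 45 minutes at room temperature, before any fixation. A separate 25 µL tube with the same input, 125 ng of anti-CD81 and 62.5 ng of anti-CD9 economises on those reagents.

Other antibodies and lines may behave differently. Before adopting 25 µL for a new combination, split one preparation between the two volumes, preferably in triplicate, keeping antibody concentration, input, washing and acquisition dilution equal and including matched isotypes. Accept the smaller volume only if the percentages agree. For the oxygen comparison, stain CD63 from both cultures in 100 µL.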